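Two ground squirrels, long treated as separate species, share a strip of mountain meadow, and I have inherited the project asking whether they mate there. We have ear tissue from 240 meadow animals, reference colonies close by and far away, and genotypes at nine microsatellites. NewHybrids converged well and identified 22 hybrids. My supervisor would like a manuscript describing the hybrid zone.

Establish that the zone exists before describing it. Nine loci can turn perhaps 10% of pure squirrels into apparent hybrids, because mutation recreates identical allele lengths in both species. Good convergence offers no protection.

That percentage is only loosely known. I'll generate parental genotypes from the reference colonies, find the proportion f miscalled under our settings, and compare 22 with 240 × f, allowing for sampling error. Then I'll try Structure with K = 2, drop the references, and split the dataset, distrusting calls that shift. Our hybrids remain putative pending genome-wide SNPs.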